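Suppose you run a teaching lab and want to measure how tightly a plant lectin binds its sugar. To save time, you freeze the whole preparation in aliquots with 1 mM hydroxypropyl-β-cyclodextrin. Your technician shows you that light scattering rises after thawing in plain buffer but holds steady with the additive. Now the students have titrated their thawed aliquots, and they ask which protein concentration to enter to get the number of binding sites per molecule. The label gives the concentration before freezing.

Before anyone copies that label, ask what it would take for it to be right. All the lectin would have to remain dissolved. If half has dropped out and no longer binds, four sites will look like two.

Does the steady signal reassure us? It shouldn't. We started watching after the freezer had done its work, and we mostly see the largest particles. Clumps that have stopped growing give a steady signal too. Nor does the dose settle it. A little cyclodextrin helps certain proteins, while others may need tens of millimolar.

So thaw an aliquot, ultracentrifuge it, and read the protein absorbance of the supernatant, A. Read never-frozen lectin at the same nominal concentration for A₀, or use the recorded prefreeze value. The fraction lost is 1 − A/A₀, and your soluble concentration is the label times A/A₀.

If loss is appreciable, repeat the titration on clarified protein, and choose the next batch's additive from a dose series carried up to zero loss. Remember also that soluble lectin need not be functional. Check its folding by circular dichroism, and treat the site count as apparent while the active fraction remains unknown.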